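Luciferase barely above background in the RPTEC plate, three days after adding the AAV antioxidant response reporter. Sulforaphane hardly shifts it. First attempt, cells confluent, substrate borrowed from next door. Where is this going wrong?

My first suspect is poor transduction, since RPTECs can be hard to transduce when confluent or with the wrong capsid, and expression may still be rising at three days. Rule out the borrowed substrate first, though, because that takes minutes.

- Check that the substrate matches the enzyme. Firefly needs D-luciferin, Renilla needs coelenterazine and NanoLuc needs furimazine. Test it on a known positive sample, and replace it if that stays dark. Lysate assays for firefly also need ATP and magnesium, and secreted luciferases must be measured in the medium.
- Test delivery with a constitutive GFP vector in the same capsid, and in AAV6 if yours is different. AAV6 can label most cultured human renal epithelial cells within three days, whereas AAV2, 8 and 9 tend to reach few. Transduce at 50 to 70% confluence with 10,000 and 100,000 genomes per cell, and read at three days and again at five to seven. If AAV6 is clearly better in your cells, repackage the reporter in it. If both are poor, try DJ.
- Confirm induction using fresh sulforaphane at 2.5, 5 and 10 µM for 16 to 24 hours, since higher doses can be toxic. Measure NQO1 or HMOX1 by qPCR. If they rise while luciferase stays flat, the problem is delivery, detection or the reporter itself.

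Use white plates, with untransduced and vehicle wells, and keep any unlysed wells for another reading at day seven. Transfecting the reporter plasmid into HEK293 cells will check the construct and substrate together. If that works but AAV stays weak, switch to a lentiviral reporter.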